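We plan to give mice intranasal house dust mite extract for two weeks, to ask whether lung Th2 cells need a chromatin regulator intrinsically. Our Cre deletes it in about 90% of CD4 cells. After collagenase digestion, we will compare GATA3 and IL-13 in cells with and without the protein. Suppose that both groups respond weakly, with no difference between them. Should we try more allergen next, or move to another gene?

Think first about where your comparison cells get their instructions. They are heavily outnumbered by mutants, and are adopting a fate that cells encourage in one another. If most of a community stops sending the inducing signal, its normal members can look as defective as the rest.

This can happen to Cre escapers in helminth infection, probably because too few T cells supply IL-4. I can only suspect it with dust mite, where dependence on that feedback may differ. If it applies, your intact tenth would be understimulated, and changing genes would mean abandoning one that might well be required. Extra allergen wouldn't necessarily replace the missing cytokine.

Check by challenging separate control mice with the same extract and dose. If they also respond weakly, improve the challenge. If they respond well and your escapers don't, the match between escapers and deleted cells leaves an intrinsic requirement entirely possible.

In that case, make mixed chimeras. Equal amounts of CD45.1/CD45.2 control and CD45.2 mutant marrow in irradiated CD45.1 hosts should lift the competent fraction from 10% to 55%. Leave eight weeks or more before dosing, and use less mutant marrow if control cells still struggle. Once they respond strongly, let the paired comparison of the two donors in each lung decide.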